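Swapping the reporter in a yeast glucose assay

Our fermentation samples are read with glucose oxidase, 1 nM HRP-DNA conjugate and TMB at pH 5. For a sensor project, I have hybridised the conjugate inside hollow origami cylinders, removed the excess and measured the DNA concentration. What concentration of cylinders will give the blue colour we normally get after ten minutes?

Best answer: Run cylinders and free conjugate side by side in your own TMB mixture before choosing. A DNA reading includes unoccupied cylinders and says nothing about catalysis, so a one-for-one swap could miss badly.

Supply peroxide directly and try 0.1 to 40 nM cylinders from separate loadings. Compare them with 1 nM conjugate plus non-capturing origami, keeping buffer and solvent identical. Divide each blank-corrected initial slope by its concentration, then divide the cylinder value by the free value to get r. You need 1 nM / r. Verify the ten-minute colour in the full assay, and check enzyme carryover using mock-loaded, purified cylinders lacking capture strands.

Don't borrow a multiplier, because findings vary between labs. Open tubes of unknown occupancy can fall roughly fivefold short with oPD at pH 5, and further with TMB, despite four capture strands. Well-filled closed cages can instead raise turnover nine- or tenfold with ABTS at pH 7.5. Which difference matters remains untested.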